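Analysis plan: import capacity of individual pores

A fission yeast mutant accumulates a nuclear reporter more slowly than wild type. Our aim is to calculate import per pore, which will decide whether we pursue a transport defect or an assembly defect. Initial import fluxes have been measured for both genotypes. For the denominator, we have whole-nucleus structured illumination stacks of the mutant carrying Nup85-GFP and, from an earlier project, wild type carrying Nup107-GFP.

The existing stacks cannot supply comparable denominators. Spot counts depend on which nucleoporin is tagged, and shared subcomplex membership or equal brightness does not guarantee agreement. A marker that reads low would inflate import per pore and could hide a transport defect.

1. Make a wild-type Nup85-GFP strain. Establish its baseline over independent cultures, with the Nup107-GFP strain imaged beside it to reveal any offset.
2. Measure import and pores in both Nup85-GFP genotypes within every experiment, at the same cell cycle stage. These first two steps matter most.
3. In each nucleus, record the brightest voxel, mask a spheroid 320 nm wide and 625 nm deep, and repeat down to 25% of the nuclear maximum. Inspect the detections, then lock the settings.
4. Fit a convex hull, dropping up to 10% of spots if this puts a larger fraction on its surface. Density is count divided by hull area. Flag lobed nuclei, for which that area is unreliable.
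5. Divide densities by the same experiment's wild-type mean.
6. Simulate nuclei with known pore numbers and our blur and noise, then divide real counts by the fraction recovered. Expect merging to hide roughly 10–30% at 4–7 pores per square micrometer, and more if pores cluster.
7. Check density changes against background-subtracted total nuclear fluorescence per area before reconstruction. Fewer spots with steady fluorescence may mean clustering, which would make the denominator too small.
8. For each experiment, calculate relative import per pore as (mutant flux / control flux) / (mutant corrected count / control corrected count), with flux expressed as amount per nucleus per second. Report this across replicates.

The simulation leaves marker differences intact, so absolute rates will be labeled as based on Nup85-GFP. Evidence on these offsets is still narrow. Before choosing a follow-up, we will check the final ratio with Nup107-GFP in both genotypes.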